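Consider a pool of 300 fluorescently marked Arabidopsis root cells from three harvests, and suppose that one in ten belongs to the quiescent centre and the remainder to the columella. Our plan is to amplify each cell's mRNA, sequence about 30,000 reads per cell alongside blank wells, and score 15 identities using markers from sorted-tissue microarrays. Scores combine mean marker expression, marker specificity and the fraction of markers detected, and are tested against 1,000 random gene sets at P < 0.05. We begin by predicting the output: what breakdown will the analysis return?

Your pool contains 30 quiescent centre cells and 270 columella cells, so the question is whether scoring would distort that ratio.

At 30,000 reads, many individual markers will go undetected. However, each score pools many markers, and distinguishing tissues needs only a reasonable subset. Dropout should leave some weak cells unassigned, but would change the ratio substantially only if one type yielded much poorer libraries.

The two tissues are also neighbours, and sorted reference populations can share transcripts. Specificity weighting should separate mature columella well, although columella initials may score for both. Even 3% of columella cells crossing over would add about eight quiescent centre calls, so the minority count is the less precise one.

Finally, testing 15 identities at P < 0.05 could produce up to roughly 0.7 chance secondary hits per cell if the null is well calibrated. These should rarely outrank the true identity, but need correction before being read as mixed identities.

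Taking each cell's strongest significant score, I would expect roughly 90% columella and 10% quiescent centre among assigned cells, or about 270 and 30 before losses. Expect some ambiguous or unassigned cells, only scattered calls for the other 13 identities, and no convincing identity in the blanks.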